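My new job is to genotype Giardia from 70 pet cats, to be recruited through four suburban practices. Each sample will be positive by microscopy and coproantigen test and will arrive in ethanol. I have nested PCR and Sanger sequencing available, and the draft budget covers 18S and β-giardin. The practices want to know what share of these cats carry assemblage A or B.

The budget needs a third locus, glutamate dehydrogenase (GDH). Cats that read cleanly as F at both planned loci can read as B there, so the draft would undercount B.

Why would good sequences disagree? My best guess is that the assays have different assemblage preferences, with random amplification of sparse DNA as the runner-up. Would such a cat have a mixed infection? Possibly, though recombinant parasites could look the same.

I'll begin with 18S, covering the 5′ sites that identify F, then put all 70 through β-giardin and GDH regardless of agreement. I should expect about four GDH failures in five, and I mustn't count them as negatives. I'll choose to tally any assemblage seen at any locus, and rerun conflicts with blanks. Before trusting a negative, I'll check each assay in replicate on pure B and on B/F mixtures at several ratios and dilutions in faecal extract, including blanks.

The practices will get an "at least" figure, with each cat's successful loci listed. I'm adding GDH for all 70 to the budget.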